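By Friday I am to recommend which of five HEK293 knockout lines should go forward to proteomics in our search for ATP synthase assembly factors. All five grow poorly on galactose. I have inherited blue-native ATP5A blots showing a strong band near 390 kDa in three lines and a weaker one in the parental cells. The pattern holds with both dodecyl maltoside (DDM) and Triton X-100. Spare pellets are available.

My shortlist depends on whether that band existed in the cells. It is the size of F1, which Coomassie G-250 can itself release from Fo. Agreement between detergents cannot exclude this, because both runs contained dye. The evidence for the artefact is qualitative, and it may affect lines unequally, so subtracting the parental signal will not rescue the ranking. I will base the decision on high-resolution clear-native PAGE.

1. I will extract for 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0, titrating from 1–2.5 g DDM per gram of protein and matching the ratio across lines. Extracts are cleared at 16,000 × g for 20 minutes.
2. I will add one-tenth volume each of 50% glycerol and 0.1% Ponceau S, keeping every solution free of Coomassie.
3. Each lane of a 3–12% gradient with a 3% stack receives 5–10 µg of protein.
4. My starting cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, whose mixed micelles supply the charge. The anode takes 50 mM bis-tris-HCl. Both are near pH 7.0.
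5. I will run at 4°C, at 100 V through the stack and then 200 V, capped at 15 mA, stopping before the front leaves.
6. On the ATP5A blot, I expect holoenzyme near 610 kDa, F1 near 390 kDa and free subunit near the front. A 550 kDa species may lack the mitochondrially encoded subunits.
7. Holoenzyme divided by total lane signal gives my semi-quantitative score.

Parental cells should show little free F1. An ATP8 antibody will confirm the holoenzyme, and cells without mitochondrial DNA will mark real subassemblies. I will also compare one extract with and without dye. A parallel lead phosphate ATPase stain must be read by band position, since free F1 is active too.

Only lines whose defect persists without Coomassie will make my shortlist.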